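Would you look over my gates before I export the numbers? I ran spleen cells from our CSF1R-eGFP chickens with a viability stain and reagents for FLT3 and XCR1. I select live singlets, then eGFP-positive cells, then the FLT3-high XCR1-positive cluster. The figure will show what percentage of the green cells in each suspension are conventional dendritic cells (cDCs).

Green events arise wherever the transgene is active, which includes macrophages and most cDCs. Some cDCs have surface CSF1R without appreciable eGFP, so starting from green events undercounts when the target is all cDCs. Your figure describes the composition of the green population, however, and dark cells belong in neither its numerator nor its denominator.

Keep your hierarchy. Set eGFP positivity against a non-transgenic bird, divide the final gate's events by live eGFP-positive singlets, and multiply by 100. Title the axis "cDCs as a percentage of eGFP-positive cells" and export.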